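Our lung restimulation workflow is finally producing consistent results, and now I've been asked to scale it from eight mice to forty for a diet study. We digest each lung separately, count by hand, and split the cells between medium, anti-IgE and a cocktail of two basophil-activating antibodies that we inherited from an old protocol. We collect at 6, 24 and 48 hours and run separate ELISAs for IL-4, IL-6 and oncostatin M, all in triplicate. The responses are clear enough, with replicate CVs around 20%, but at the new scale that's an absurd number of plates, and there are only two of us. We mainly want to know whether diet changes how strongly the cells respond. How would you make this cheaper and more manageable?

I'd cut to one time point, one stimulus plus medium, and single ELISA wells from duplicate cultures. That takes you from 3,240 sample wells to 480, or about six plates. Your statistical power comes mostly from the mice.

1. Choose the time from your existing data. I'd favor 6 hours, provided IL-6 is measurable by then, since basophils secrete quickly and background builds overnight.
2. Keep anti-IgE and drop the cocktail if they rank mice similarly. However, diet can alter IgE loading, so keep the cocktail instead if it bypasses IgE and intrinsic responsiveness is your priority. If it pairs anti-FcεRIα (MAR-1) with anti-CD200R3 (Ba13), MAR-1 alone may do, as Ba13 can be inactive in lung digests. This varies between labs, so test each separately first.
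3. Use a dose near the top of the response curve's slope, since saturation can hide sensitivity differences.
4. Replace hand counting with a short flow stain and counting beads. Basophil numbers let you distinguish more cells from stronger responses.
5. Harvest in four or five batches, balancing diets within each and including batch in the analysis. Account for cage too.
6. Freeze supernatants in two matching 96-well plates, then assay them together with a pooled control on every ELISA plate.

A bead multiplex saves more labor if it covers oncostatin M, but usually costs more. Before committing, reanalyze your eight mice using only the reduced design and check that the conclusions survive.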